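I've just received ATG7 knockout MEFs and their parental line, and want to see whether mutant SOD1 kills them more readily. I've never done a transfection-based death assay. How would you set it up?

I'd transfect GFP-tagged SOD1 and measure death among GFP-positive cells by flow cytometry, since MEFs often transfect too poorly for whole-well assays.

1. Confirm loss of ATG7 and LC3-II by western, test for mycoplasma and freeze early stocks.
2. Pilot GFP alone in both lines at 250, 500 and 1,000 ng per well of a 12-well plate, using Lipofectamine 3000 or similar. Transfection itself can kill autophagy-deficient cells, so choose conditions giving similar expression and under about 15% death in both. Below 10% efficiency, try nucleofection, or use inducible lentivirus if toxicity persists.
3. Seed about 50,000 cells per well, aiming for 70% confluence the next day. Run triplicates of untreated, reagent only, GFP, wild-type SOD1 and mutant, changing the medium after four to six hours. Include overnight 1 µM staurosporine as a death control.
4. At 24, 48 and 72 hours, pool floating and trypsinised cells, since the floaters contain much of your result. Add 1 µg/ml DAPI and counting beads, and collect about 5,000 GFP-positive events.
5. Record both percentage death and live GFP-positive cells per well, because dead cells can lose GFP.
6. Divide each construct's viable fraction, controls included, by that of the same line's reagent-only wells (without the GFP gate). Even GFP or wild-type SOD1 may harm cells that clear protein poorly, so dividing by either could hide the knockout's sensitivity.

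Then compare mutant with wild-type SOD1 within each line across three independent experiments, showing control and raw values too. If the knockout suffers more, confirm by restoring ATG7, as MEF lines often differ for unrelated reasons.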